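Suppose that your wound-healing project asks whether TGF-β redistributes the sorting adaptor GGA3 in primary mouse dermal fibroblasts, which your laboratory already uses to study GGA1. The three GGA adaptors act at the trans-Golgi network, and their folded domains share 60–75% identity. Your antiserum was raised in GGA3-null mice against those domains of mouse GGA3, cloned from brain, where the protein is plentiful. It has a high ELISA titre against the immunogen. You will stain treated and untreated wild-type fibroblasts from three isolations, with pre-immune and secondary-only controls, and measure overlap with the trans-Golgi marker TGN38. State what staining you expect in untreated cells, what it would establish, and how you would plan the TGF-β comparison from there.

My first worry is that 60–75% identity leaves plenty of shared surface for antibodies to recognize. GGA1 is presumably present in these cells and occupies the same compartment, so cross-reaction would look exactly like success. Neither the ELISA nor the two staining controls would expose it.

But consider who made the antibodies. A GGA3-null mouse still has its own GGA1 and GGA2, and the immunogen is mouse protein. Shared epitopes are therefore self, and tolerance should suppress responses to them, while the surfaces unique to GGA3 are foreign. But how complete would that suppression need to be? GGAs are cytosolic proteins that developing B cells seldom encounter, and the foreign parts of GGA3 can supply T cell help to B cells recognizing shared surfaces. Some cross-reactive antibody is quite plausible. Whether it matters depends on what the cells contain, and the only evidence for plentiful GGA3 comes from brain. If dermal fibroblasts make little of it, even weak binding to their GGA1 could supply nearly all the signal.

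I'd therefore expect juxtanuclear staining overlapping TGN38, but it may well be GGA1. With both controls blank, it would establish only that the antiserum labels that compartment. A shift after TGF-β would be just as ambiguous.

So I'd hold the comparison for two checks. First, blot these fibroblasts for GGA3 and GGA1 beside wild-type and GGA3-null brain, which will identify the true GGA3 band. Second, stain wild-type and GGA3-null fibroblasts at identical settings, with and without TGF-β. Whatever persists in the null cells is not GGA3.

Run the comparison across the three isolations only if GGA3 is detectable and the staining disappears in null cells. Otherwise make no claim about its location, because the question would need a more specific reagent or cells that express the protein.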